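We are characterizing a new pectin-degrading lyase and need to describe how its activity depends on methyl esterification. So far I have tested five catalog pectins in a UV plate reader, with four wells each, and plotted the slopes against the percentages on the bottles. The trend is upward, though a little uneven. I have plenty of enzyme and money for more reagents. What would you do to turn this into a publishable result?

Your trend could reflect chain length, which varies among products and can outweigh methylation as a predictor. It could also hold only at your chosen concentration. Steps 2, 5 and 7 matter most.

1. Assemble about fifteen pectins, including polygalacturonic acid and different products with similar degrees of methylation (DM). Leave out rhamnogalacturonans, which have another backbone.

2. Determine apparent number-average molecular weight (Mn) by size-exclusion chromatography with pullulan standards. Flag broad or low-mass peaks.

3. Assay galacturonic acid (GalA) colorimetrically, then methanol and acetate after saponification. Their molar percentages relative to GalA are DM and degree of acetylation (DA). Use these in place of the labels.

4. Collect initial rates at 232–235 nm under uniform conditions, beginning with 0.5 mg/mL pectin, pH 8 and 1 mM calcium.

5. Convert predictors to z = (value − mean)/SD and fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. The square permits an intermediate optimum. Weigh the size effect against the methylation effects, since it is correlational and not universal. If substrates are scarce, drop DA first, particularly below about 4%.

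6. Confirm that DM and Mn are not strongly correlated. Refit without each pectin in turn, because one degraded product can create a trend. Four wells still count as one substrate. If you stay with five products, skip regression and compare similarly sized ones.

7. Select three pectins with similarly high Mn, near 0, 55 and 80% DM. Fit v = Vmax·S/(Km + S) over 0.01–2 mg/mL and compare Km and Vmax/Km. Methylation often affects Km much more than Vmax, so rankings can collapse or invert with concentration. If saturation is not approached, report only Vmax/Km. Declining rates at the top may reflect thickening by calcium.

8. Graph activity against measured DM, giving each Mn and the substrate concentration. Publish a preference if it withstands size adjustment and matches the kinetics.

This leaves the distribution of methyl groups along the chains unresolved.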